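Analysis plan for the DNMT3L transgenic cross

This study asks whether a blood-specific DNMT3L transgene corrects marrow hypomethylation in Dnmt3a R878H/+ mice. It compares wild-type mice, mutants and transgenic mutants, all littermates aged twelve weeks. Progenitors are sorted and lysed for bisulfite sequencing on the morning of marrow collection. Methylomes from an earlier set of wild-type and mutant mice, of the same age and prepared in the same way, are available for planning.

Mutants without the transgene will provide the baseline. An upward adjustment would be needed if their progenitors were expanded in cytokines, because cells with residual DNMT3A activity partly regain methylation over about two weeks of culture. These samples are lysed on the day of collection, so the existing mutant data predict the control directly.

Hypomethylated regions will be selected from the earlier methylomes and fixed before the new samples are examined. Each mouse will contribute one mean across those regions, with identical coverage filters in all groups.

Sample size will be calculated for 80% power at a two-sided 5% level, using the existing between-mouse variance. The full difference between wild type and mutant will be taken as the largest likely effect, and half of it as the smallest effect of interest.

The primary test will compare transgenic with non-transgenic mutants in a linear model that includes litter and sex. Correction will be reported with a confidence interval as (T − M)/(W − M), where T, M and W are the transgenic mutant, mutant and wild-type means.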